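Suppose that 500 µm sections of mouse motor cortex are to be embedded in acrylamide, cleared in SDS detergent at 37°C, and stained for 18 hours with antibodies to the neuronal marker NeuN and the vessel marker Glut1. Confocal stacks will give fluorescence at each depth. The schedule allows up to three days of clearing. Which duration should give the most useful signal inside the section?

Deep signal requires both transparency and bound antibody, so transparency alone cannot choose the duration. In this preparation, both antibodies stain less deeply after three days' clearing than after two, making two the starting point.

Because the effect differs among laboratories, clear matched sections for one, two and three days, then stain and image identically. Subtract background to get the profile I(z) at depth z. Find its maximum, M, and the depth d where I(d) = M/2. Weak binding can inflate d, so compare M too. Choose the duration that does best on both while leaving the center visible.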